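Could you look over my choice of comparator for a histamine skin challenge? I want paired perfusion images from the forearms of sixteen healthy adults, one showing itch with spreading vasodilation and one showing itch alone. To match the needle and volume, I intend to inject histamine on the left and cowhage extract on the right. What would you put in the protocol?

Cowhage keeps vasodilation to about 1 cm² on spicules, but injected extract flares over roughly ten times that area, most likely by engaging the mechano-insensitive C-fibres that widespread flare requires. Your design would give flare on both arms.

Either β-alanine or BAM8-22 gives injected itch in about four in five people without widespread flare. A workable BAM8-22 dose is 50 µL at 0.04 mg/mL intracutaneously. Add a vehicle site, and check each image alongside its itch rating, allowing for slight local erythema. Keep the matched needles and put BAM8-22 in the right arm.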